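Does standardising an assay make its samples comparable? Purified rat insulin-producing cells divide when given glucocorticoids soon after plating, but can ignore the same dose after about a week in serum-free medium. They are still alive, and the loss is unexplained.

A probiotic E. coli strain can die in blood serum after growth in rich broth, yet multiply there after growth in minimal medium. This mechanism is also unknown. In each case, the period before the assay helps decide its outcome.

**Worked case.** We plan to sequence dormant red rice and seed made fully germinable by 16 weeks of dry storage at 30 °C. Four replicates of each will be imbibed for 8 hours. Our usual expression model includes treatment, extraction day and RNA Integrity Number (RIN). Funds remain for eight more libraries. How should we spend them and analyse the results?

Like culture age or growth medium, storage travels with the sample. In red rice it lowers RIN from 8–9 to about 6–7, probably partly through RNA damage, and the difference survives early imbibition. RIN and treatment will therefore carry nearly the same information. Our model could discard real dormancy effects, and extra replicates would share the confounding.

Spend the libraries on four replicates per group incubated for 8 days at 10 °C, where afterripened seeds still have low RIN. Arrange acceptance of values near 6 and use one tolerant library method. Instead of automatically adjusting for RIN, compare expressed gene numbers, the most abundant transcripts and clustering. If the first two hold steady and only one afterripened group diverges strongly, degradation is unlikely to explain that divergence, though single transcripts may still be biased.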